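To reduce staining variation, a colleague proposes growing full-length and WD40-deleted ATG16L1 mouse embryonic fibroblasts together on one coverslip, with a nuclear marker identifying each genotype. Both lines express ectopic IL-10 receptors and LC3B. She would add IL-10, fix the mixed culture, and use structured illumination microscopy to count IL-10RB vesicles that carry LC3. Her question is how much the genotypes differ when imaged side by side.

Shared staining and sharper images will not supply the missing signal, since IL-10RB hardly colocalises with LC3 in these cells after cytokine alone. She needs a bafilomycin A1 pretreatment, which makes overlap substantial in full-length cells while their WD40-deleted neighbours show less.

She should dose the entire mixed culture, initially trying 75–100 nM for one to two hours, and then add 50 ng/ml IL-10 to the same medium for 30 minutes. She should then compare LC3-positive vesicle fractions by nuclear marker and present the difference as overlap under bafilomycin.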